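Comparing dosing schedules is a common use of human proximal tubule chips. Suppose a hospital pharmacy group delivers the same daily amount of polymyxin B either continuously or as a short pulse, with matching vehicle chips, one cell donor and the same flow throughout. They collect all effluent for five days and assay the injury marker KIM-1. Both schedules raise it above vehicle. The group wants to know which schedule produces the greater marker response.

KIM-1 reaches the effluent through expression and regulated shedding, so its usefulness depends on whether the compound in question sets off those processes. This matters when an uncharacterized compound gives a flat result. Cells may then be dying unreported, a response to some other control drug cannot exclude this, and a claim of no injury requires viability counts in the chips and confirmed exposure.

Here the test drug is polymyxin B itself, which is known to raise KIM-1 and does so under both schedules. The ordinary analysis is appropriate.

For each collection, multiply the KIM-1 concentration by the effluent volume to obtain the mass released. Dilute and reassay any sample above the standard curve. Sum the masses over five days to give one total per chip. Compare the schedules with chips as the replicates, allowing for their matching vehicle groups, and report the difference with a confidence interval. Plot daily release as well, since similar totals can conceal different timing. State the conclusion as a difference in KIM-1 release for this donor's cells.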